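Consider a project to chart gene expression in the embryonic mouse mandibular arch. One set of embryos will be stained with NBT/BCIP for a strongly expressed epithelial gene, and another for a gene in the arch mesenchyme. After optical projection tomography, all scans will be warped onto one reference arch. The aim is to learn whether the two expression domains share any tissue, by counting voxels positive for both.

A quick count could report coexpression where two layers merely touch. Each mapped domain is a stain deposit that has been imaged, thresholded and moved onto another embryo's anatomy. Any of those steps can shift its edge. Adjoining layers have no gap to absorb a shift, so the falsely shared volume is roughly their contact area multiplied by the depth of trespass.

Such trespass occurs with dark Fgf8 stain in warped chick wing buds, perhaps because the stain obscures landmarks. Its size and direction in the arch must be found by using markers whose true overlap is zero.

Therefore, map an epithelial marker and one from the directly adjoining mesenchyme, in a few embryos each. Reproduce your darkest staining and its thresholds, as weak signal could pass misleadingly. Verify on hybridised sections of the same stage that the markers occupy separate layers. Any mapped overlap then reveals error, though not its source.

Where boundaries match, retain NBT/BCIP. Where only the maps overlap, regard overlaps up to that depth as unresolved, try fluorescent tyramide detection, and let sections determine whether your genes share tissue.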